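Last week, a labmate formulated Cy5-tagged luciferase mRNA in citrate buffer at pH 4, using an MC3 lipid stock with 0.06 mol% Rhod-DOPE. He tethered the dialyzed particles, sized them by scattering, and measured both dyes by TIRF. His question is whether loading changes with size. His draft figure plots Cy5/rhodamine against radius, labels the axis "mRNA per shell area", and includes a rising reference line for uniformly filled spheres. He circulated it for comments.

The axis label and reference line both assume that Rhod-DOPE stays with DSPC in the shell. In particles made this way, expect it to scale with volume instead. Its negative charge probably pulls it into the core with protonated MC3, just as happens to mRNA, although that explanation remains unproven.

Uniform filling should therefore give an almost horizontal line. Against his rising reference, perfectly normal large particles would seem short of cargo.

To revise the figure, he should correct for the evanescent field, dividing each fluorescence signal by the particle average of exp(−z/d), for height z and decay length d. He should then separate the Cy5-negative particles and fit each channel against radius on logarithmic axes. With cargo slope a and dye slope b, doubling the radius multiplies the ratio by 2^(a−b), which is about 1 when both are near 3.

As a cross-check, log rhodamine against log Cy5 should have a slope near 1, whereas a shell label would give 2/3. If he wants a dye that measures area, he should use labelled PEG-lipid.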